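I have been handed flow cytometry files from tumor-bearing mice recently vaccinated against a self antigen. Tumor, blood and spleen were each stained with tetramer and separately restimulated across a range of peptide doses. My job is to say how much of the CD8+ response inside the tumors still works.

Most people would first divide IFN-γ producers by tetramer binders. Here that could flatter the response, because tetramer can miss impaired cells that strong peptide still triggers.

I will subtract backgrounds and compute tetramer frequency over IFN-γ frequency purely to compare detection. A result below one in tumor, with blood around one, suggests missed cells. The evidence is slim, so I need to check each mouse.

To judge function, I will ask whether tumor responders need more peptide, make less cytokine each, and expose less CD107a than splenic responders.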